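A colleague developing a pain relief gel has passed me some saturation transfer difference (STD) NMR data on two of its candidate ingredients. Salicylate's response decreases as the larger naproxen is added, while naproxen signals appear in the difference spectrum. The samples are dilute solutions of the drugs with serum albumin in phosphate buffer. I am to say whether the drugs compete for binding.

These signals arise when a molecule picks up saturation from a large partner and carries it back into solution. Were that partner a self-assembled fibre, naproxen might become part of it, altering the solid fraction and exchange, and I would have to locate each component first. My samples contain dissolved albumin, with a limited set of sites and no fibres, so ordinary competition reasoning applies. I will plot salicylate's initial STD slope against naproxen concentration, with albumin and salicylate held constant, and report a steady decline as support for competition.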